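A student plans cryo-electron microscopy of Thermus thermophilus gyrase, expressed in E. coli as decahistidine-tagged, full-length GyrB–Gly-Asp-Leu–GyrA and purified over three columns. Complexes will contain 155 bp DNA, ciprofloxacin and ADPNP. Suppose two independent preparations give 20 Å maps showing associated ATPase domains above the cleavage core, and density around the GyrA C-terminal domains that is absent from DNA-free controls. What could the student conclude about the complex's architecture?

My first question is whether the fusion forces an unnatural shape. Three residues span only about 1 nm, against a particle roughly 15 to 20 nm across. But they join the end of GyrB to the start of GyrA, which lie close together in the cleavage core, and eukaryotic topoisomerase II naturally carries the equivalent regions in one chain. The ATPase domains and GyrA C-terminal domains move on their own connections, far from this junction. To mislead at 20 Å, the linker would have to displace whole domains by nanometres, which seems unlikely. A supercoiling assay against the separate subunits would be a simple confirmation.

Next I check whether there is enough DNA. At 0.34 nm per base pair, 155 bp gives about 53 nm. The core takes roughly 30 to 40 bp, leaving around 60 bp per side if centred, enough to curve substantially around each C-terminal domain. That fits gyrase's footprint of roughly 130 to 140 bp, though off-centre binding could make one side weaker.

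Could the extra density be something else? A duplex is about 2 nm wide, near the resolution limit, but this DNA adds roughly 100 kDa to a protein dimer of about 320 kDa and scatters strongly. It should be visible. A shifted C-terminal domain could produce difference density too, but would leave a matching loss nearby, whereas wrapped DNA adds a rim.

I think the student can conclude that the complex has dimerised ATPase domains above the cleavage core, with DNA wrapped around the GyrA C-terminal domains, and that this probably represents the native enzyme's arrangement. It describes a state trapped by ADPNP and ciprofloxacin. The maps support domain placement and an approximate DNA path, but cannot show drug contacts, whether the DNA is cleaved, or the order of movements during supercoiling.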